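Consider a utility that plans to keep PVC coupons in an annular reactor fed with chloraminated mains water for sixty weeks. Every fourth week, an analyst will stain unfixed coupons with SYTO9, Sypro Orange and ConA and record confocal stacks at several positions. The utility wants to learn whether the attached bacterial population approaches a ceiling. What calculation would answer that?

Start with what the microscope records. If n voxels, each of volume v, exceed the threshold over a field of area a, biovolume per area is B = nv/a.

The quantity wanted is N, the number of cells per area. Write N = kB, where k is the number of cells per unit of visible volume. A level B implies a level N only if k stays constant.

Nothing guarantees that. Most of the signal is matrix, which need not keep pace with cells, and any dark interior contributes nothing to n. In one chloraminated supply, mainly at high biomass, large clusters are known to be capable of looking hollow while B fails to reflect high counts and ATP. Poor dye penetration might explain the dark cores, as might light attenuation or true cavities. Other supplies need checking.

Since the stacks cannot supply k, N needs its own measurement.

1. Cut each coupon in two. Image one piece, excluding the bottom slices that fluoresce on identically stained sterile PVC, and examine the largest clusters from the side.
2. Record the colonised area A of the second piece. Sonicate it for 3 minutes in 50 mL of filtered, dechlorinated tap water.
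3. Scrape it and rinse with 10 mL, then sonicate the scraper for 1 minute in 5 mL. Pooling gives V = 65 mL.
4. Obtain total and intact cell concentrations by flow cytometry, and measure intracellular ATP. For each concentration c, corrected for dilution, the amount per area is cV/A. Lysis, incomplete dispersal and extracellular DNA can bias c.
5. Plot these amounts against time, with their spread among replicate coupons.

This calculation makes no assumption about what lies within a dark core, so it applies under any of the explanations. Keep B as a description of visible material, and declare a ceiling only when counts and ATP per area stop rising.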